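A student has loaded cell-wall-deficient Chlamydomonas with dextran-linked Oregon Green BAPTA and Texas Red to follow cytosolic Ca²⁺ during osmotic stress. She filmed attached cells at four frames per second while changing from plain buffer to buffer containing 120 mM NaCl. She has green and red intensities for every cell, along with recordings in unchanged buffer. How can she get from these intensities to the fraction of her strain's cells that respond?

Wall-deficient cells can stay silent under hypo-osmotic shock, which calls for walled cells. Her stimulus is added salt, to which wall-deficient cells can respond readily, so ordinary ratio analysis applies.

Green intensity follows G = a·d·f(Ca), where d is dye loading and f is the calcium response. Red follows T = b·d, with a and b constant. Thus R = G/T cancels loading, and dividing by the fitted baseline gives R/R₀ = f(Ca)/f(resting Ca).

She should count cells exceeding 1.03 for at least two consecutive frames, divide by cells recorded, and check false positives in unchanged buffer.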